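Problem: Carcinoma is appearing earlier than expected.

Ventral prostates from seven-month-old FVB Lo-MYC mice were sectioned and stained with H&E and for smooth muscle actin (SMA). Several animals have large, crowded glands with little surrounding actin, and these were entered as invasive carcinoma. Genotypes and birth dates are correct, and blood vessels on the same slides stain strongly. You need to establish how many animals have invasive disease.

Likely cause: Cribriform prostatic intraepithelial neoplasia (PIN) has been counted as cancer. It frequently loses almost its whole SMA sheath while some basal cells survive. This line typically shows PIN by four weeks, occasional cribriform lesions from eight weeks, and microinvasion near twelve months.

Remedy:

1. Relabel the current calls as suspected invasion.
2. Prepare adjacent sections for H&E, SMA, and either keratin 5 or p63. Adding the basal marker is the step that matters most. Make sure benign glands stain. Luminal keratins will not help, as PIN and carcinoma both express them.
3. Find the SMA-poor borders, particularly around cribriform glands, and search them for flattened basal cells. If you see none, examine another level.
4. Assign each lesion to a category.
   - PIN has polarized atypical columnar cells, open lumens, and a mostly intact basal layer.
   - Cribriform PIN has multilayered, unpolarized cells bridging the lumen, some basal cells, and no stromal entry, however little SMA remains.
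   - Apparent microinvasion has small buds or nests reaching stroma through SMA gaps. Note whether basal cells persist.
   - Unequivocal carcinoma infiltrates stroma or fat and has no basal cells at all.
5. Revisit buds you dismissed as bland. Atypia declines from PIN through cribriform lesions to microinvasion, becoming marked again in larger tumors.
6. Treat nearby lymphocytes as supportive only. Do not insist on Nkx3.1 loss or brighter MYC. MYC can fall at these stages and Nkx3.1 can return, although reports on the latter disagree.
7. Give separate totals for apparent microinvasion and unequivocal carcinoma. If carcinoma remains common at seven months, recheck the basal stain.

Prevention: These criteria are descriptive, with no established error rates or size cutoffs. Measure your own overcalling by scoring a small set with and without basal stains, and settle the rules before reading the next cohort. Validate them again if you change strain or driver.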